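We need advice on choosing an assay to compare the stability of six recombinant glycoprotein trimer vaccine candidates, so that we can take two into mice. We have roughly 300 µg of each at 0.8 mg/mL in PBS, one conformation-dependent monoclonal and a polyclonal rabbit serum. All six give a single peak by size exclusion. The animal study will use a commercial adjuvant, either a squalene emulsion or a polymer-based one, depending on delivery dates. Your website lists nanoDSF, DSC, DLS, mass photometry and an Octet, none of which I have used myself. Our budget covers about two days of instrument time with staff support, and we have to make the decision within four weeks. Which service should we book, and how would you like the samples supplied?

Book the Octet, with a short nanoDSF run alongside. The most useful comparison is how much conformational antibody binding each candidate retains after stress in adjuvant, which melting temperature alone can miss.

1. In week one, send 20 µL of each for nanoDSF, run in duplicate from 20 to 95°C at 1°C per minute. We'd use the rest of that day to set up the Octet assay and check adjuvant interference.
2. In week two, prepare each candidate at 0.1 mg/mL in PBS and in each adjuvant at dosing strength. Hold 50 µL aliquots for one day at 4°C and for one and seven days at 37°C, timed to finish together. If the polymer adjuvant is carbomer-lecithin, such as Adjuplex, add 2 and 6 hours at 37°C. It can abolish binding to even thermostable HIV Env trimers within about three days. Your proteins may differ, but day seven alone could leave you six blanks to rank.
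3. On the second instrument day, we'd dilute these to about 10 µg/mL and compare monoclonal binding against freshly mixed controls. Choose the two that retain most at the latest time that still separates them, using nanoDSF to break ties.

Please supply 150 µg of each, unformulated and on ice, plus PBS, about 100 µg of monoclonal with its species and isotype, 50 µL of serum and whichever adjuvants have arrived. Test the final adjuvant before dosing if it comes late.

If adjuvant disturbs the sensors, use a sandwich ELISA with monoclonal capture and rabbit serum detection. DSC would consume too much protein, while DLS and mass photometry are useful for aggregation or dissociation only in adjuvant-free samples.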